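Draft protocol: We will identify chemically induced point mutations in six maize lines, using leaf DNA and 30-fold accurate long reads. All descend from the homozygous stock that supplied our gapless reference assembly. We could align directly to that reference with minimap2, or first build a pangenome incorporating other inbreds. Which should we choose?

Comments: You are seeking rare changes among abundant unchanged material, where matching errors can outnumber true events. Microscopists overcount synapse turnover in this way when a spot shifts between images and is logged as both a disappearance and an arrival.

In maize, the corresponding trouble requires sample DNA that the reference lacks. Its reads settle confidently on related repeats and yield false variants, which repeat-aware Winnowmap2 does not cure. Your reference, however, is the complete genome of the parent stock, and point mutations leave reads with their correct locations available. Other inbreds would supply nothing you need, so take the direct route.

1. Align each line to the parental assembly with minimap2.
2. Run GATK HaplotypeCaller as diploid.
3. Remove calls with quality by depth below 2, or below 5 for single-base indels.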